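How much can a signal's position tell me? I've been reading about the protein LC3B, whose attachment to lipid is scored as a faster gel band. In purified reactions, a soluble intermediate can run just as fast, so the band credits the reaction with product it never made.

Likewise, certain divalent lanthanide complexes absorb X-rays at almost the same energy as their oxidized forms, and intact samples look spoiled. Telling them apart takes a faint shoulder and reference spectra. In both cases, two substances have one address.

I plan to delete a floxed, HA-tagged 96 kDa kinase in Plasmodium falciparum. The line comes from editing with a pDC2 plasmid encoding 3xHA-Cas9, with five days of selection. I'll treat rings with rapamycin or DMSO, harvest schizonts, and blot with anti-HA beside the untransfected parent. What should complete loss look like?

I too would be naming a signal by its position, and anything else detected there would join the total. My kinase corresponds to lipidated LC3B, and the intruder could come from Cas9. It can persist after brief selection, giving anti-HA bands near 168 and 95 kDa, the latter presumably a fragment. So I may not get an empty lane. With fragment and kinase equally bright and unresolved, complete loss would look like a 50% reduction.

The parent has neither protein and can't expose this. My reference must be a stage-matched line expressing the same Cas9 and no other HA protein, with a visible 168 kDa band. I'll run the gel long, image the whole membrane and confirm excision by PCR. I'll count as kinase only a band that is absent from both controls and disappears with rapamycin.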